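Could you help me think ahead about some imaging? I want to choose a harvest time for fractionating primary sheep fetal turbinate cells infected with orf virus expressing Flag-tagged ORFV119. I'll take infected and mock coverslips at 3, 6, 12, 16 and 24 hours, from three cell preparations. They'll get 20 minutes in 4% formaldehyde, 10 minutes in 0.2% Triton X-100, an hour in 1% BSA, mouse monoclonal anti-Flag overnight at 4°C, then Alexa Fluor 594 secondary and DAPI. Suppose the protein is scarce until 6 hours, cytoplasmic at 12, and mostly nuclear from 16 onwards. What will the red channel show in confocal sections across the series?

The signal begins as tagged protein in a living cell, so the first question is whether it stays in place. A small soluble protein could wash out or move during permeabilisation, but twenty minutes in 4% formaldehyde normally crosslinks it to its surroundings before the detergent arrives. Ten minutes in 0.2% Triton then opens both cytoplasm and nucleus to antibodies. Some protein and some epitopes will be lost, but reversing the apparent distribution would require severe loss from one compartment, which is unlikely with this treatment.

Next, the antibodies could bind something else, such as viral factories or other viral proteins, and mock coverslips would not reveal that. To mislead, however, this binding would have to rival the specific signal and appear in nuclei late in infection. Orf virus assembles in the cytoplasm and is not known for the antibody-binding Fc receptors found in some herpesviruses. With a monoclonal anti-Flag and BSA blocking, faint background is the most likely consequence. An untagged-virus coverslip at 24 hours would confirm this cheaply.

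Finally, the fluorescence must be assigned to a compartment. Infected cells round up, bringing cytoplasm above and below the nucleus, and some detach. Confocal sections through the middle of the nucleus largely resolve the overlap, while detachment mainly reduces the number of cells available to score. Viral factories also take up DAPI, but they can be distinguished from the larger nucleus.

The red channel should therefore follow the supposed distribution. It will be at or near mock background at 3 and 6 hours, cytoplasmic with comparatively dark nuclei at 12 hours, and mainly nuclear with weaker cytoplasmic staining at 16 and 24 hours. Mock cells should stay dim throughout. Harvesting at 12 hours suits the cytoplasmic pool, and 16 hours suits the nuclear pool, probably with more intact cells than at 24.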